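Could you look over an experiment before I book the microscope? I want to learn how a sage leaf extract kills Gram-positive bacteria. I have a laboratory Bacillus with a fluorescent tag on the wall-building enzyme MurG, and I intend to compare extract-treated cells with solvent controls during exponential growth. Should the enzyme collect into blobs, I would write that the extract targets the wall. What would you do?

I would add a direct look at wall synthesis. In *B. subtilis*, large MurG foci appear with the lipid II binders vancomycin and nisin, but also with the depolarizer valinomycin. Why would an ionophore move MurG? My best guess is that depolarization bunches up fluid membrane domains and the enzyme goes with them. Your extract could mislead you similarly.

Find a dose that lowers growth by 50–70% without lysis. Treat a GFP-MreB strain, and at 10 and 30 minutes overlay two images taken 30 seconds apart. Assess only unclustered MreB on the membrane, as ionophores can aggregate or release it. Include all three reference drugs, giving valinomycin 300 mM KCl and its own untreated control. Confirm in your strain that vancomycin and nisin stop movement while valinomycin allows it.

Next, test membrane potential with both GFP-MinD and 1 µM DiSC3(5) in 1% DMSO. MinD by itself also reacts to some drugs that don't depolarize.

If MreB stalls, report inhibited wall synthesis. If it moves and both potential assays respond, report depolarization and leave out the wall claim.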